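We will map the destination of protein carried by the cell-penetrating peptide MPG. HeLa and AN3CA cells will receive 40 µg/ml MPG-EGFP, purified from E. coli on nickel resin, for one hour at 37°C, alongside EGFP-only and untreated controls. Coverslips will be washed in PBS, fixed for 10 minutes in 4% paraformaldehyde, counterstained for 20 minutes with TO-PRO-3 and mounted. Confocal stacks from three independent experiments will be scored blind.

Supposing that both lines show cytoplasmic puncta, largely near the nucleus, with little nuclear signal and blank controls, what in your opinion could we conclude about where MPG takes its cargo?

If I follow one MPG-EGFP molecule, its cationic peptide first sticks to the negatively charged cell surface. Within minutes it can be taken into a vesicle, and over the hour that vesicle matures and travels along microtubules towards the nucleus. A brief PBS wash changes little inside the cell. Then paraformaldehyde stops traffic and cross-links the protein to its neighbours.

Could the molecule move during fixation or the 20-minute counterstain? Fixation can make membranes leaky, letting cationic peptides enter the cytosol and collect on nucleic acids. But that produces diffuse or nuclear staining, whereas here the nucleus is nearly empty. To mislead me, fixation would have to empty the nucleus or gather a dispersed protein into perinuclear spots in both lines. That is unlikely for a roughly 30 kDa protein that paraformaldehyde readily anchors.

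Could it still be outside? PBS does not strip cationic peptides well, so some spots may be surface aggregates. However, confocal stacks should distinguish most of those from puncta lying beside the nucleus at the same depth, and surface binding would poorly explain the perinuclear concentration.

Finally, a molecule that escaped its vesicle would be diluted through the cytosol and become hard to see. I could easily miss a small escaped fraction, which matters for a potent cargo but does not change where the visible bulk lies.

I would conclude that MPG promotes EGFP uptake in both lines and that, at one hour, most detectable cargo sits in cytoplasmic vesicles, very probably endosomes, with little nuclear delivery. That pattern probably reflects the living cells. Naming the compartment would take markers such as EEA1 or LAMP1, and the images would not exclude a little cytosolic delivery.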